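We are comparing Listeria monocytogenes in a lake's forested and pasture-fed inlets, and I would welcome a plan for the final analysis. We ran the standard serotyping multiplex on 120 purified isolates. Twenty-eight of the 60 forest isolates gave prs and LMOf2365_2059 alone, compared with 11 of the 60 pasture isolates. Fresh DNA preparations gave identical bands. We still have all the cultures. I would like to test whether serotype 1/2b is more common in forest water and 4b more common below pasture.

Confirm the serotypes of those 39 isolates before testing anything. So far, you have a difference in band patterns.

Although this pattern ordinarily indicates 1/2b, 3b or 7, surface water also carries 4b strains of sequence type (ST) 782, which are missing LMOf2365_1900, and 1/2a strains in which lmo0737 has been lost and LMOf2365_2059 acquired. All give your two bands. If ST782 were established in a forest inlet, it could create both of the differences you propose. Fresh DNA cannot settle this, because it contains the same genes.

First, store the PCR profile apart from the final serotype and the method supporting it. Add to your confirmation list any pure isolate with prs, lmo0737 and LMOf2365_2059 together. That combination suggests 1/2a, or the 4b variant IVb-v1 when LMOf2365_1900 accompanies it.

Second, sequence the listed isolates from both habitats and compare them with serotyped references by core-genome multilocus sequence typing (MLST). This is the decisive step. Read the serotype from each isolate's relatives, since the software's PCR-serogroup field only repeats your gel. Lineage II placement exposes the disguised 1/2a strains. Finding the 4b strains requires identifying the clone, because ST782 shares lineage I with true 1/2b.

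You can substitute serology on live cultures, provided it covers all O and H factors. The O panel resolves 4b versus 1/2b, and the H panel resolves 1/2a versus 1/2b. Seven-locus MLST or added lineage-specific and 4b-specific targets offer a cheaper screen, although added markers can also be gained or lost.

Third, settle conflicts in favour of serology or the core genome. Look across each apparent deletion and its neighbouring genes to exclude an assembly break, and do not assume that members of one ST share a band pattern.

Finally, compare habitats using the corrected serotypes, listing unresolved isolates as "PCR profile IIb, serotype unconfirmed." Natural frequencies of these exceptions are unknown, so report, for each habitat, the reassigned isolates divided by the 1/2b-profile isolates independently checked.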